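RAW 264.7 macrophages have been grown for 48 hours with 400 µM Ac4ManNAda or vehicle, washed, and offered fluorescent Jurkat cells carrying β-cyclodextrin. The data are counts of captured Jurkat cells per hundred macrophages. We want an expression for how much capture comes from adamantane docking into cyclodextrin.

Measure docking within the labeled batch by also offering it unmodified Jurkat cells, and run tag-only and sugar-only controls. The reason follows from what each count contains.

Let B be baseline capture. Labeling adds an activation term, A, because it raises CD11b and drives CD86 and F-actin to about lipopolysaccharide-induced levels without cyclodextrin. Docking adds R only when both partners are modified. Treating these as approximately additive gives:

Vehicle macrophages with either target = B

Labeled macrophages with unmodified targets = B + A

Labeled macrophages with cyclodextrin targets = B + A + R

The existing comparison, line three minus line one, therefore yields A + R. Obtain R from line three minus line two, and A from line two minus line one, using unmodified targets. Preblocking cyclodextrin targets with amantadine should remove much of R.

To trace A, measure those markers after amantadine or adamantanecarboxylic acid (up to 800 µM), ManNAc (2 mM) and Ac4ManNAc (400 µM). A response confined to adamantane compounds implicates the cage, although its mechanism remains unknown.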